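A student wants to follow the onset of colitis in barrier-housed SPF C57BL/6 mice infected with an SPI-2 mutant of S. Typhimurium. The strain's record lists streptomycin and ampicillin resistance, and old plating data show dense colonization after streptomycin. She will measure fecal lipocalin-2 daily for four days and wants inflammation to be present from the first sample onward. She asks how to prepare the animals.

Work backward from the measurements. Plate counts record growth in the lumen, whereas lipocalin-2 records the host's response.

Growth requires removing competitors. Either antibiotic cuts resident bacteria by roughly an order of magnitude, so either permits high counts.

Early inflammation additionally requires Salmonella to express SPI-1 and invade tissue. Possessing the genes does not ensure enough of that activity. The drugs spare different communities, and ampicillin is associated with more expression and invasion, although the trigger is unknown and that evidence is narrow. After streptomycin, an SPI-2 mutant may cause almost no inflammation on day one and only a modest amount by day four.

It follows that her old counts cannot justify the regimen. She should confirm ampicillin resistance, gavage once with 20 mg ampicillin sodium salt in 50 µL sterile water, and infect orally with 5 × 10^7 CFU after 24 hours.

A local pilot must then test both processes. About 10^9 CFU/g demonstrates colonization, while day-one lipocalin-2 rising well past 200 ng/g, backed by cecal histology, demonstrates colitis.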